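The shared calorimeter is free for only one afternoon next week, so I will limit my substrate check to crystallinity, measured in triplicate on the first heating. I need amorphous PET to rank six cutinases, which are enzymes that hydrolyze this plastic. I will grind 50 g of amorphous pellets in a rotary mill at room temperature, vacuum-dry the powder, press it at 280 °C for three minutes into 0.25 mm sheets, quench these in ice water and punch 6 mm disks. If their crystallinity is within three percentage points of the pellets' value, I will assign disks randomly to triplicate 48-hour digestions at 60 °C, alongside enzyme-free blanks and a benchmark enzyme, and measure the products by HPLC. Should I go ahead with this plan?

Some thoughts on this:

Soluble products in the HPLC trace will rank the enzymes fairly if each one meets equivalent, accessible PET. The blanks account for spontaneous hydrolysis and leached material, so the main question is whether one crystallinity check says enough about disks that have been ground, melted and quenched.

Milling at room temperature can heat and strain PET enough to induce some crystallinity. But the powder then goes to 280 °C, above the melting range of roughly 250 to 260 °C, and three minutes is ample for heat to cross so thin a layer. That erases the milling history. With a thermal diffusivity near 0.1 square millimeters per second, a 0.25 mm sheet cools on a timescale of about a second or less in ice water, fast enough to stay amorphous. The first heating, with cold crystallization subtracted from melting, tests exactly that outcome.

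Chain shortening is something the crystallinity value could miss. Wet PET hydrolyzes quickly in the melt, and powder picks up moisture readily. Here, though, it is vacuum-dried and melted only briefly, so I expect modest loss of chain length. Any such change would be shared by all six enzymes, and random assignment spreads differences between sheets across treatments.

Could the disks change during digestion? Water lowers the glass transition from around 75 °C toward the assay temperature, so some physical aging is possible. Crystallization needs much more chain mobility and should remain slow at 60 °C over 48 hours. Every enzyme faces the same history anyway. Some cutinases may also fade at that temperature, but that is part of their performance under the chosen conditions, and the benchmark will show whether the disks are digestible.

Yes, go ahead as planned. I am confident that this preparation is suitable for ranking the six cutinases, and triplicate first-heating measurements are a sensible use of the one afternoon on the calorimeter.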